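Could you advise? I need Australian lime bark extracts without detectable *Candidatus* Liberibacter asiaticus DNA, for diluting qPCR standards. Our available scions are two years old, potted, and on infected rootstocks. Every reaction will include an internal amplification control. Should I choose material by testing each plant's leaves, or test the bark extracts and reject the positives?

Bark inhibitors are the usual concern, but your internal control covers them.

You are sampling beside an attached source, using a marker that can outlast its owner, much as a fluorescent tag keeps glowing after the protein it labels is destroyed. That misleads when detection is taken as proof of something intact and active. On infected rootstocks, stems can be positive despite negative leaves and no budwood transmission, probably from imported bacteria, so stem Ct cannot establish susceptibility.

Your question, though, is only whether an extract contains target DNA. Imported or dead bacteria would distort your standards just as resident ones would. Take the second route: test each bark extract, reject those that amplify, and pool the negatives with normal internal controls.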